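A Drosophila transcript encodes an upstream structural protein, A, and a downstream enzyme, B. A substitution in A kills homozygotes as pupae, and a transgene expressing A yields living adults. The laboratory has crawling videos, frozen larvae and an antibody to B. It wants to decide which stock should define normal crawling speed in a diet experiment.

Start with where B comes from. Let wild-type output be 1, output from the mutant chromosomes be f, and functional transgenic output be t. Functional B is then approximately f + t.

Supplying A alone, or with catalytically dead B, sets t = 0. That is adequate if f is near 1, but the substitution sits in B's message and may alter its stability or translation. If f were 0.5, larvae might survive yet crawl slowly, lowering the standard for every comparison. Therefore supply both intact genes in their natural arrangement, using the promoter that already rescues.

Estimate abundance from replicate larval westerns:

R = (B/loading control) in the sample ÷ (B/loading control) in wild type.

Unrescued mutants give f. Low R after A-only rescue, corrected by both genes, implicates both products. Such depletion is documented for just one allele, and f near 1 would justify A alone.

Because f + t can exceed 1, test zero, one and two copies in wild type with insertion-matched controls. Finally, compare crawling with background-matched wild type, and score all adults for defects before excluding any.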